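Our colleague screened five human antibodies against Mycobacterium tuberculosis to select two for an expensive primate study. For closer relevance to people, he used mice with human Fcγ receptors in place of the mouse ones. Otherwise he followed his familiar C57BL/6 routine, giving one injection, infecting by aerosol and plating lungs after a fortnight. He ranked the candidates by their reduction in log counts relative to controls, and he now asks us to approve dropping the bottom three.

The detail that stands out is a two-week harvest in receptor-humanized mice. Left untreated, these animals can hold fewer lung bacteria than ordinary C57BL/6 mice at that point, although burdens converge by about four weeks. With low controls, strong and modest antibodies may both approach the detection limit, and their order may largely reflect noise. The primate study would inherit that error.

Before dropping anything, he should subtract the log10 detection limit from the control mean and ask whether the remaining range comfortably exceeds the effects being ranked. A strong antibody might remove about one log, and others much less.

If the range is tight, he should repeat the screen with 50 μg intraperitoneally one day before and ten days after infection, collecting lungs around day 21. That still precedes the anti-human response expected in weeks four to five. Each group needs roughly 16 × (SD/difference)² mice, using this line's log10 SD and the smallest gap between candidates that would change his choice.

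Evidence for this date is narrow, so an untreated comparison of both strains at two, three and four weeks would be a sensible preliminary.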